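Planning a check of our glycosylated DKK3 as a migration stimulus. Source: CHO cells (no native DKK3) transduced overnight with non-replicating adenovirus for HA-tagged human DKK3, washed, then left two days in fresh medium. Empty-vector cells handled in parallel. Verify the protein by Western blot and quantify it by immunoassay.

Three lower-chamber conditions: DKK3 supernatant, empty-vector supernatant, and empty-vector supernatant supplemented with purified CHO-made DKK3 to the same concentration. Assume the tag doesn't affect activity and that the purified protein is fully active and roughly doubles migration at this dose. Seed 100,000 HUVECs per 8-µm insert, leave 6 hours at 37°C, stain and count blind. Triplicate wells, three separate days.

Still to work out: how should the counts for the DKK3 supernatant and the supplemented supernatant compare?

With DKK3 concentration and activity matched, the question is what else differs between those two lower chambers. Both contain CHO secretions and traces of adenovirus, but only the virus in the DKK3 supernatant encodes DKK3. The empty vector therefore wouldn't cancel any extra protein made by transduced HUVECs. To matter, though, virus surviving the wash, with no replication to replenish it, would have to reach the cells, express its gene and supply a substantial fraction of the existing dose within six hours. Expression would barely be starting, in a small share of the cells, against protein accumulated over two days. That contribution should be negligible.

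The producer cells also differ, since secreting a lot of DKK3 could alter their other secretions or nutrient use. This would have to change migration appreciably beside a twofold stimulus, and nothing here suggests it would, given the shared host, viral exposure and conditioning time. The dose match could drift if the immunoassay recognised the two preparations differently, but both are CHO-glycosylated, and measuring both finished media in the same assay should cancel most calibration and matrix error.

I'd expect the DKK3 supernatant and the supplemented supernatant to give about the same counts, each roughly twice the empty-vector supernatant. That match would indicate that the secreted DKK3 is enough to account for the extra migration, and I'd run the comparison as planned.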